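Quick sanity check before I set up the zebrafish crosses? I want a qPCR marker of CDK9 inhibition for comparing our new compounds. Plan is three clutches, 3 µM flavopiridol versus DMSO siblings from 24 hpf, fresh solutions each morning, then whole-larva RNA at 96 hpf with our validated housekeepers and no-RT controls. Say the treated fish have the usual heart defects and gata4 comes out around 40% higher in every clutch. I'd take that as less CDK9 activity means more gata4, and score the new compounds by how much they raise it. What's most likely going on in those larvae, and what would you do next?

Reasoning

CDK9 releases paused RNA polymerase II, so the immediate effect I expect from inhibiting it is less transcription of most genes. A rise in gata4 after three days needs another explanation. Agreement across clutches makes chance less likely, no-RT controls cover genomic DNA, and daily renewal limits drug decay. I can accept the increase as reproducible.

But the larvae have had 72 hours to respond. Cells can counter transcriptional inhibition by releasing stored P-TEFb from the 7SK complex, and a struggling heart engages stress and repair programmes in which gata4 participates. Treated fish will probably also be developmentally delayed. Since gata4 is expressed in gut and liver as well as heart, altered stage and tissue proportions could shift its share of whole-larva RNA by 40% without any increase per cell. Even stable housekeepers would not correct that.

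Flavopiridol also inhibits cell-cycle CDKs, so the usual heart defects do not tie the rise specifically to CDK9. That matters for ranking: a broadly cardiotoxic compound might score well, while a clean CDK9 inhibitor could leave gata4 unchanged or lower it.

My best reading is that the rise is a secondary response to prolonged exposure, reflecting compensation and disturbed development. I am unsure which dominates, but fairly confident that it will not track CDK9 inhibition well enough to score compounds.

I would set up the crosses but change the readout to a short exposure, around two to four hours, in stage-matched embryos before defects appear. I would rank compounds by the concentration needed to reduce a short-lived transcript such as myca, normalised to a stable RNA, and check once that this decline tracks loss of polymerase II Ser2 phosphorylation across a dose series.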